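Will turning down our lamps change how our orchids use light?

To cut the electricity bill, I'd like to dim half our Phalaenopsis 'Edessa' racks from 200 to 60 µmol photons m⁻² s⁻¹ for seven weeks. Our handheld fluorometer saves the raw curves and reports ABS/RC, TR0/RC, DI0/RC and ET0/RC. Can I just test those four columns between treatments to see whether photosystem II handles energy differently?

Test them, but also test a second set corrected for connectivity, which is the sharing of excitation among photosystem II units. The usual equations behind those columns assume there is none.

That matters because 'Edessa' gives higher connectivity estimates when grown in low light. Dimmed plants can appear to have lower fluxes, then show higher trapping after correction, with no significant difference in dissipation or electron transport. You could end up advising against dimming because of a drop that only one model finds.

Your saved curves contain everything you need. Measure dark-adapted leaves of the same age, and make a spreadsheet with one row per trace.

1. Enter the signals at 50, 100 and 300 µs as F50, F100 and F300. Add the 2 ms signal as FJ and the highest signal as Fm.
2. Work out W = (F100 − F50)/(FJ − F50).
3. Find what W would be for unconnected units: WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).
4. Add a column for VJ = (FJ − F50)/(Fm − F50).
5. Get the curvature constant from C = (WE − W)/[VJ × W × (1 − WE)].
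6. Multiply the four fluxes in each row by that row's 1 + C. Don't use one average for everything, as that would hide the difference you are checking for.
7. Run exactly the same statistics on both sets, and compare 1 + C between dimmed and undimmed racks.

Keep the original columns. Extra sharing in dim light is the likeliest explanation for the changed curvature, but leaf optics or the mix of photosystem II types could contribute, and which set is more accurate remains an open question.

If 1 + C is much the same and the tests match, use the standard output. If not, show both sets, flag whatever changes as model-dependent, and let only the findings common to both inform your lamp decision.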